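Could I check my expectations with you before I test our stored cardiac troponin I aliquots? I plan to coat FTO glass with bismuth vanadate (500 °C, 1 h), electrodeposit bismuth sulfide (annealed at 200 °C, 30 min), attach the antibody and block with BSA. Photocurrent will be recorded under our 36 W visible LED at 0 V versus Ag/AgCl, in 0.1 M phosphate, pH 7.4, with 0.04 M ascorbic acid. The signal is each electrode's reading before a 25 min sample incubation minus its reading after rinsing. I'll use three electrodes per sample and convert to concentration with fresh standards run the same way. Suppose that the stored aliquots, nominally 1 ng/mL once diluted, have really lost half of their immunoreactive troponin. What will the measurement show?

Your signal is a difference between two illuminated readings, so any photocurrent that the electrode loses by itself would be counted as binding. Bismuth sulfide can photocorrode when holes accumulate, so is that likely to matter here? You have 40 mM ascorbic acid to scavenge those holes, neutral buffer, a mild bias and just two readings per electrode. The standards also go through the same illumination, incubation and rinse, so any reproducible loss is built into the calibration. To mislead you, drift would have to differ systematically between sample and standard electrodes, and nothing in this plan would make it do so.

I would therefore expect the stored aliquots to read about 0.5 ng/mL. Bound troponin hinders ascorbate from reaching the surface, so the photocurrent will still fall after incubation, but by less than with a fresh 1 ng/mL standard. The fall should match that from a fresh 0.5 ng/mL standard.

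The raw decrease probably won't be halved, because these sensors usually respond roughly linearly to log concentration. Halving the concentration is a shift of 0.30 log units, so the decrease should shrink by about 0.3 times your calibration slope per decade. The scatter among your three electrodes will set how tight the estimate is, but once converted through the curve, it should centre on roughly 50% of the nominal value.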